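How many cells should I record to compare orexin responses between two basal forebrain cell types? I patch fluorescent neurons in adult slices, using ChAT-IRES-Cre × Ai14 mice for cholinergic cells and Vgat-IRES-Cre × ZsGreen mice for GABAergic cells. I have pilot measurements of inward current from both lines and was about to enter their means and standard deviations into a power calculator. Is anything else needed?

First establish which cells your pilot sampled. A reporter cross permanently marks anything that expressed Cre, even briefly during development. In the basal forebrain, your Vgat cross can label most cholinergic neurons. Your GABAergic group may therefore contain both types, distorting the difference and variance that determine sample size. A virus given to adults reports only Cre activity after injection and labels very few cholinergic cells in this line.

Your ChAT cross is probably fine. Nearly all its labeled cells are usually cholinergic, making it about as specific as virus. Labs have had mixed results, however, so check your own animals.

1. Immunostain the ChAT cross for ChAT. Within the recording region, divide double-labeled cells by all reporter-positive cells, aiming for at least 95%. Inspect every mouse and exclude any with obvious off-target expression. Viral ChAT labeling needs the same count.
2. For the GABAergic group, use Vgat-IRES-Cre mice without the reporter. Order a fluorophore-only Cre-dependent AAV, such as serotype 10 hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml.
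3. Confirm atlas coordinates with a pilot injection, then inject about 30 nl unilaterally at around eight weeks of age. Include Cre-negative littermates and a few mice for histology.
4. Wait four weeks, then check the label by Vgat in situ hybridization. Cre-negative brains should be essentially dark. If they are not, lower the titer or change the batch.
5. Once these checks pass, cut 250 µm coronal slices in cold NMDG solution. Patch fluorescent cells away from the track, filling them with biocytin to confirm identity afterward. Incomplete coverage matters little because you need only a few cells.
6. If you later add chemogenetic receptors, label the controls virally too, so both groups sample the same population.

Then repeat the GABAergic pilot and base your power calculation on the verified cells.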